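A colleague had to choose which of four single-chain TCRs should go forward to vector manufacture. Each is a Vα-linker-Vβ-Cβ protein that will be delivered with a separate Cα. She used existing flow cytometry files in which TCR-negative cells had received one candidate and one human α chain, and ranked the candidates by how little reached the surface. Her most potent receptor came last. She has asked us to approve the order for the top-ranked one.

None of those samples contained β or Cα. Unopposed, almost any α carries these constructs to the surface, so her ranking may discard a good receptor. Hold the order. Repeat with a nonparental full-length β from another Vβ family, reading each candidate's own Vβ, then add Cα and read multimer binding. Also give each candidate a CDR3α mutation that abolishes binding but preserves expression. Binding restored by its parental α reveals Vα replacement. Choose a candidate with little replacement and strong intended binding under competition, and confirm it in primary T cells.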